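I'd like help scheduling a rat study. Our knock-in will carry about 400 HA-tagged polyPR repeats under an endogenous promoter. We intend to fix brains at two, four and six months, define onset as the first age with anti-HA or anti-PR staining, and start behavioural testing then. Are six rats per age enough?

Before choosing a number, notice that both ways of starting your clock depend on one condition. If it fails, the readouts mislead together, and replication only makes the error look precise. In flies, RNA interference and somatic CRISPR can both make a dispensable gene seem essential, possibly because sickness registers unrelated artifacts alike.

Your condition is sufficient accessible epitope in sections. In comparable mice, long polyPR can be invisible to both antibodies while identically tagged polyGR stains well, and the cause is unsettled. In rats this is only a suspicion, but you could date onset late or never begin testing.

Collect unfixed tissue at each age first. Measure transcripts by quantitative RT-PCR between an upstream exon junction and the tag. Extract protein in RIPA with 2% SDS and run a polyPR sandwich immunoassay against wild-type background. Positive lysate beside blank sections would confirm the problem. Set your group sizes from the variation in that assay, and keep behavioural testing on the calendar whatever the sections show.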